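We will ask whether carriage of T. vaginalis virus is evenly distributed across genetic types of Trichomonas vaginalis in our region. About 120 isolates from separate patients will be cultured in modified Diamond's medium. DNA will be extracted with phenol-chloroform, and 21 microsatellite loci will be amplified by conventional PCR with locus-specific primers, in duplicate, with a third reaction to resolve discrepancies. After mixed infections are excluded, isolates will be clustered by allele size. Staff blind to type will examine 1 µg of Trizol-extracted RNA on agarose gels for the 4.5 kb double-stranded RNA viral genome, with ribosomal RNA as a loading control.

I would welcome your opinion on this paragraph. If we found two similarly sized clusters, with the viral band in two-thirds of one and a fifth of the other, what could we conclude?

The comparison depends on the virus surviving the journey from patient to gel equally well in both types. It persists inside the parasite and passes to daughter cells, so it should stay with the cell pellet. It can occasionally be lost in culture, but moving from two-thirds to a fifth would require about 70% of infected isolates in one cluster to lose it, with no loss in the other. That is unlikely over a few passages, so take DNA and RNA from the same early harvest.

Trizol disrupts the capsid, and the double-stranded RNA enters the aqueous phase and precipitates with the other RNA, while most DNA stays behind. The duplex is fairly resistant to degradation, runs apart from the smaller ribosomal RNAs, and is normally abundant enough to stain. Some will be lost in handling, but there is no reason for that to depend on parasite type.

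At the gel, low-level infections could be missed despite good ribosomal bands. To erase your difference, however, more than half of the negatives in the second cluster would have to be hidden carriers. That is unlikely, and RT-PCR on a subset would check it.

You could conclude that detectable viral carriage is unevenly distributed between the genetic types in your region, and the paragraph is sound for that purpose. With roughly 60 isolates each, 40 versus 12 positives gives a prevalence ratio of about 3.3 and an odds ratio of 8, well beyond chance. It would not distinguish differing susceptibility from inheritance of the virus within lineages.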